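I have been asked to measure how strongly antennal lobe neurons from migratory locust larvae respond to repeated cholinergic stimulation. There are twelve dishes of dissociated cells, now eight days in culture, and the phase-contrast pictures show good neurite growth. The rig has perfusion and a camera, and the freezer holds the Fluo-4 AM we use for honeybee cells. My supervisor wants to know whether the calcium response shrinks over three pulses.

A shrinking response is also what a disappearing dye would give me. Cultured locust neurons quickly sequester and expel several common AM indicators, so the bee protocol could imitate desensitization, and drift correction would not restore the signal. The evidence is qualitative, so I will test our Fluo-4 alongside my first choice, Cal-520 AM.

I will wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then load 8 µM Cal-520 AM in that medium for 90 minutes at 30 °C. Over a full session I want diffuse fluorescence that holds steady in unilluminated fields. Some pilot dishes will get the ionophore calcimycin, at 5 µM, early and others late. It bypasses receptors, so a weaker late response means shortening the session or changing the loading.

Then I can record 10 minutes of baseline, give three 1-minute pulses of 10 µM carbachol with 9-minute washouts, and finish with calcimycin. I will report each rise in background-subtracted ΔF/F as a percentage of the calcimycin peak.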